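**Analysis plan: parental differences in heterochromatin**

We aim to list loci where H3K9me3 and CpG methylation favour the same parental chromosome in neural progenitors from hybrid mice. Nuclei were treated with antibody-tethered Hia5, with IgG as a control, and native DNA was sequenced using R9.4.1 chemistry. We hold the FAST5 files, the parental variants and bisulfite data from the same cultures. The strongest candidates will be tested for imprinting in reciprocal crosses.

These reads arise when Hia5 deposits 6mA around H3K9me3 on DNA that already bears CpG methylation. The allele with more H3K9me3 therefore carries more 6mA, which shifts the current at nearby CpGs. Megalodon's all-context model, the natural choice for two marks, reads such CpGs poorly and could create or erase an allelic difference. We will use Nanopolish, a hidden Markov model caller that stays accurate despite having no model of 6mA.

**Preparation.** Reads will be basecalled with standard high-accuracy Guppy, mapped with minimap2 and assigned to a parent by their variants.

**CpG states.** After `nanopolish index`, we will run `nanopolish call-methylation` to obtain LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Values of 1.5 or more will count as methylated and values of −1.5 or less as unmethylated. Intermediate values will enter neither numerator nor denominator. Neighbouring CpGs called together will share one state.

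**Adenine label.** A separate nanoHiMe analysis will score windows of approximately 50 bp, because finer windows sacrifice accuracy. We will make no claims about individual adenines.

**Label threshold.** Beginning at a strict LLR of 32, we will vary the threshold and compare the proportion of positive windows within peaks between antibody and IgG libraries. The final value will balance that ratio against sensitivity.

**Integration.** Calls will be linked by read identifier and position, and loci ranked by concordant allelic differences in the two marks.

**Validation.** Before releasing candidates, we will calculate correlations and mean signed differences against bisulfite data, once within labelled domains and once outside them. A pooled figure could mask local errors, whose direction is not established.

**Limits.** The basis for this caller choice is slim and comes from nanoHiMe's authors. Any replacement caller will first be checked for CpG accuracy with and without 6mA, using amplified DNA given no enzyme, M.SssI, Hia5 or both.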